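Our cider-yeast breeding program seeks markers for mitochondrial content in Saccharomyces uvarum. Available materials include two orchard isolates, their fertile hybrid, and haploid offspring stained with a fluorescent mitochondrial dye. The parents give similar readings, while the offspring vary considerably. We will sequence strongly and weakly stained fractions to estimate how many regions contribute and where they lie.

Locus counts will come from offspring that have passed through three meioses, with two intervening bulk random matings, large populations, and no selection until sorting. A single meiosis leaves many increasing and decreasing alleles joined in blocks with little net effect, so it can understate the count as well as blur positions. Re-sorting cannot split those blocks and will be the first step cut if we fall behind.

Because experience across laboratories is inconsistent, the analyst must verify any gain against single-meiosis pools, using identical sorting, sequencing depth, and false discovery rates.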